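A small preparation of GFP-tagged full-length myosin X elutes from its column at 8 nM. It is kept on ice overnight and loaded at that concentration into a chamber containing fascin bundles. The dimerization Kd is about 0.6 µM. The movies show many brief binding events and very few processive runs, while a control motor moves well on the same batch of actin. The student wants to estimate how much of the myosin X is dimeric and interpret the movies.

Question 1. When would an equilibrium calculation underestimate the dimers present?

It can do so just after dilution from a stock well above Kd, because existing dimers take time to separate.

Question 2. Does that apply here?

It does not. This protein was stored and imaged at 8 nM, so there was no concentrated stock to supply extra dimers. Faster loading would gain nothing.

Question 3. What fraction is dimeric?

Use the ordinary equilibrium expression, M = (Kd/4)(√(1 + 8C/Kd) − 1). With C = 8 nM, free monomer is 7.8 nM. About 2.5% of chains are paired, which is consistent with scarce runs.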